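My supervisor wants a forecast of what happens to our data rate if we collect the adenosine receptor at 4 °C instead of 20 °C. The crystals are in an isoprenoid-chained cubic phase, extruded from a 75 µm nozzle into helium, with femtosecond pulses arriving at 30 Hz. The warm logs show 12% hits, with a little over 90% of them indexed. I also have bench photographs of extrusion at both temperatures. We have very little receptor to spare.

What I really need is the thickness of lipid that each pulse crosses. Neither the nozzle bore nor the photographs will tell me that. Cold cubic phase can be stiffer and extrude somewhat wider, but the larger change comes under fire, when it heaps up instead of detaching as the warm stream does. My provisional forecast is therefore up to roughly twice the hits, a lower indexed percentage, and more indexed frames in total.

First I'll verify the phase range. Some isoprenoid lipids remain cubic to around 0 °C, unlike monoolein, which can crystallize below about 17 °C. A crystallized matrix would void the forecast.

Next I'll get movies of the interaction point with X-rays on. Lumps fluctuate, so I need dozens of widths at each temperature. The cold mean over the warm mean is r.

For randomly placed crystals, our hit fraction H gives λ = −ln(1 − H) = 0.13 crystals per shot. Cold hits should be around 1 − exp(−rλ), or 23% if r turns out to be 2. I'll correct that with a short pilot.

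At that hit rate, −(1 − H)ln(1 − H)/H says 88% of hits would be single crystals, against 94% now. A dip of that size is expected. Indexing far beneath it would send me looking for spurious hits or harmed crystals.

For the receptor budget, I'll multiply hit fraction by indexed fraction. That would be about 0.20 against 0.11, so at equal flow we would use a little over half the sample. Single-crystal output keeps growing until about 63% hits, and I would try multi-lattice indexing before any dilution.

Finally, I'll search failed hits for overlaps and compare merging statistics on equally sized sets. I want to see the diffuse 4.6 Å band of fluid chains, though it can't prove the phase is cubic, and no sharp wide-angle rings from ice or solid lipid.

I'll tell my supervisor that the evidence is slight, with stiffening and overlaps largely inferred, so our pilot has the final word.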